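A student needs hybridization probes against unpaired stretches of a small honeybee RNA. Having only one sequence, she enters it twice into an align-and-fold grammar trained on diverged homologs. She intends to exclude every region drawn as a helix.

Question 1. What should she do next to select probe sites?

Answer. She should refold with the single-sequence grammar and select sites from that structure.

Question 2. Why could her original map discard good sites?

Answer. The pairwise model apparently associates conservation with pairing. A duplicate makes even loops perfectly conserved, so some open bases get called paired.

Question 3. Do the additional calls at least capture more true pairs?

Answer. Probably not. Sensitivity should stay level while precision loses up to about ten points. That estimate rests on one model, so she can check hers by scoring known structures both ways.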